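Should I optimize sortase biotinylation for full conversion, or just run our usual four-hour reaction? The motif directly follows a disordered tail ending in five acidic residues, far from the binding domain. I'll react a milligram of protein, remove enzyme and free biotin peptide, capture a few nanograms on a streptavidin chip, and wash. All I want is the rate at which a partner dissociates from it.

People often worry that tethering will obstruct binding, but your attachment point is far from the binding domain.

More interesting is what you have butted against the recognition site, since local sequence can hold an enzyme back even where access is easy. Acidic residues just ahead of the sortase motif can do this, perhaps by interfering with docking of its leucine. A good share of your protein may therefore stay unlabeled, and someone needing a uniform product would put a glycine between the acids and the motif.

For that shortfall to mislead you, though, yield would have to enter your measurement. Unlabeled protein washes off the chip, and even 1% conversion would supply ten micrograms when you need nanograms. The dissociation rate belongs to the captured molecules, regardless of how many others failed to react. Keep your construct and run the usual reaction.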